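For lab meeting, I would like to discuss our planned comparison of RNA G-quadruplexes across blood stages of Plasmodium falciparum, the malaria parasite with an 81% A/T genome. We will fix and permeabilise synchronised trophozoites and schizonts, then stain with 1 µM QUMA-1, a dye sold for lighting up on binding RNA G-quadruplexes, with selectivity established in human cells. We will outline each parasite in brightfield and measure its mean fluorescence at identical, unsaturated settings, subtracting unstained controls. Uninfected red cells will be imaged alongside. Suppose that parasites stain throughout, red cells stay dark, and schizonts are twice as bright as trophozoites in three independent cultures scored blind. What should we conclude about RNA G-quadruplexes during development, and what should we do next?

The result would show a reproducible difference in dye signal, so the question is what else changes as a trophozoite becomes a schizont. Exposure, observer bias and autofluorescence are covered by your design. Larger area is handled by taking a mean, although greater thickness could still contribute. Haemozoin also redistributes and can absorb light, but that would not explain staining throughout the parasite.

The larger change is in nucleic acid. A schizont has replicated its genome many times, and its RNA content and ribosome density need not match a trophozoite's. More RNA per pixel could double the signal with no change in the fraction folded into quadruplexes.

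That leads me to ask whether the dye is reporting quadruplexes at all. Its selectivity was established against a human background, whereas this parasite offers abundant A/T-rich DNA, A/U-rich RNA and relatively few G-rich tracts. Weak binding to plentiful ordinary sequence could outweigh strong binding to rare targets. From general chemistry, some cationic dyes light up in A/T-rich grooves, although I do not know that QUMA-1 does. Diffuse staining argues somewhat against DNA alone, but nuclei fill much of a schizont, and it fits ribosomal RNA perfectly well.

Do the dark red cells settle this? Mature red cells have no nucleus and almost no RNA, so they would be dark with a general nucleic acid stain too. Three blinded cultures would likewise reproduce that artefact faithfully.

I would therefore conclude only that schizonts give twice the mean QUMA-1 fluorescence. I am confident that this cannot yet be read as developmental regulation of quadruplexes, though that remains possible.

Next, test what produces the signal in both stages by comparing untreated samples with RNase digestion, DNase digestion and competition by an unrelated quadruplex ligand such as pyridostatin. Alongside, measure total RNA with a general stain in matched, DNase-treated samples. If the signal requires RNA, is competed away and rises more than total RNA does, you have a reasonable case for quadruplex enrichment in schizonts.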